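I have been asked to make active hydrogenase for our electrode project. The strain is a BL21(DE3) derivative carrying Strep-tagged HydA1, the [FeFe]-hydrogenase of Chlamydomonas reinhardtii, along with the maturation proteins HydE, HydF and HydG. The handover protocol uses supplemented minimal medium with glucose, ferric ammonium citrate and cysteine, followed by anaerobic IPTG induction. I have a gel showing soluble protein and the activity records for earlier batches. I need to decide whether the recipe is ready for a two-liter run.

A hydrogenase in BL21 on minimal medium makes me think about nickel. The dose matters when a [NiFe] enzyme has to be loaded in this host, which imports the metal poorly. Results differ between labs, with 1 µM enough for one system and another improving up to 100 µM, so anyone making such an enzyme should check that range in their own strain.

HydA1, though, is an [FeFe] enzyme. Its active site contains no nickel, and HydE, HydF and HydG need none to assemble it. A nickel series would have nothing to optimize, so I will follow the protocol I was given.

1. I will start from a fresh colony and maintain selection for every plasmid, since losing the maturation genes would leave inactive protein.

2. I will grow the cells aerobically to the specified density with the usual iron supplement, which supplies the metal this enzyme needs.

3. I will make the culture anaerobic and add cysteine and IPTG as written. Cysteine supports cluster assembly, and oxygen would destroy the finished active site.

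4. I will harvest in sealed bottles, then lyse and purify on Strep-Tactin in the anaerobic chamber, using degassed buffers with fresh dithionite. Keeping air out deserves most of my attention.

5. I will measure H2 evolution from dithionite-reduced methyl viologen by gas chromatography, alongside a blank without enzyme. Specific activity is µmol H2 formed divided by minutes and by mg protein, using the linear part of the time course.

6. I will compare that value with the earlier batches before handing over the protein. If it is low, I will look first for an oxygen leak or spent reductant.

The two-liter run can go ahead with the existing recipe.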